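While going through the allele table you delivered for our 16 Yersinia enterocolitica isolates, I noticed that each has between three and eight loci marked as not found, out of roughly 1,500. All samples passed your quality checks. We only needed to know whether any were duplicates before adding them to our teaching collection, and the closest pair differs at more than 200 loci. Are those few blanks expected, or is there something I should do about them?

Yes, those blanks are expected, and you don't need to do anything about them. Three to eight out of roughly 1,500 means about 99.5% or more of loci were called, comfortably above the usual 95% requirement. A few go missing in most genomes because a gene falls across a break in the assembly, or is absent or disrupted in that strain.

They can't affect your duplicate check either. Missing loci are normally left out of each comparison, so filling them in could only add differences. Duplicates would differ at a handful of loci at most, and your closest pair differs at more than 200. All 16 are distinct and can go into the teaching collection.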